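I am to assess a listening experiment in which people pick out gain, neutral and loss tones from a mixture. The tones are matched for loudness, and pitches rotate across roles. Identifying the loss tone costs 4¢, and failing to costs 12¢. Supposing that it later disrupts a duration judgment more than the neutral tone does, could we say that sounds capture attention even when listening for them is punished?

One tone might simply be more audible, but matching and rotation dispose of that. What holds my attention is that doing the punished thing beats not doing it. Relief from a bigger cost probably trains a habit as winnings do. Our listeners would save 8¢ per identification, so I suspect we would get reward-driven distraction and attribute it to punishment.

I'll propose the arrangement that works for colors. All errors and timeouts score zero, while correct loss responses lose 10¢ with 80% probability and otherwise win 10¢, and gain gets the reverse. People mostly keep responding in visual search, but for tones I need a pilot showing accuracy and timeouts by block. Each trial will use whichever tone has been correctly identified least often. At the end I'll ask what drove the payments, then see whether loss capture is concentrated in listeners who name the tones, as it should be if they recognize the costly one and hold back.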